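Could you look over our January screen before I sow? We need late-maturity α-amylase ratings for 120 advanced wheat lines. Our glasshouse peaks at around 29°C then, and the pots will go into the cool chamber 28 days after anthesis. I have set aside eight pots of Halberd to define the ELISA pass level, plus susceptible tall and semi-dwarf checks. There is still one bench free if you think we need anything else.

Use that bench for Hartog and Janz, which usually stay low after cooling. Halberd's 7B resistance can give way when cooling follows summer heat, raising your pass level and admitting susceptible lines.

Grow cooled and uncooled replicates of all checks. Repeat the screen unless cooled Hartog and Janz stay near their uncooled readings and clearly below the cooled susceptibles. Then set a provisional limit at their cooled mean plus three standard deviations, using log optical density. Findings differ among labs, so compare Halberd's two sets to see what happens in yours.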